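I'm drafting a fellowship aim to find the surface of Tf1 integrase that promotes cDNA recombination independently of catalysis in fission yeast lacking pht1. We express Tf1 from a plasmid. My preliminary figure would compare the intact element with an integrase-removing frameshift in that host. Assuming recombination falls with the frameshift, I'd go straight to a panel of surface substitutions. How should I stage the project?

Make the first stage a test of your premise. In pht1 deletion cells, Tf1 recombination above the frameshift level does require integrase. But the frameshift also eliminates any residual integration events that you count as recombinants, so your figure would leave the role of catalysis unresolved.

Add an active-site mutant, which keeps the protein but disables the enzyme. In normal fission yeast, this kind of plasmid-borne Tf1 retains roughly two-thirds of recombination, compared with half for the frameshift.

Run all three elements in both the parent and the deletion, with a shared reporter and at least three independent isolates apiece. Verify background transposition for both mutants. Blot for integrase and the structural protein Gag in each host, so that protein loss cannot pass for loss of catalysis. After four days of liquid induction, count recombinants per viable cell.

If the active-site mutant stays reproducibly above the frameshift in the deletion, build your surface panel. If they match, rewrite the aim around catalysis.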